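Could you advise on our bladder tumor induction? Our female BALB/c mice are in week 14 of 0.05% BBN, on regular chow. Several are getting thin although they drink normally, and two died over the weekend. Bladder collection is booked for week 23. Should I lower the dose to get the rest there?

Suspect invasive urothelial cancer of the ureter or renal pelvis before blaming the dose. It affects most BALB/c females on this regimen, often with deaths before week 20, whereas bladder cancer is uncommon. Bladder sections alone would miss it.

Have your veterinarian assess the thin mice today, and bring collection forward to about week 17, sooner for those declining. From every animal, including casualties, section both kidneys, both complete ureters, and the bladder. Record any diet change, which can alter tumor site. This diagnosis rests on limited evidence, so investigate other causes if histology shows no invasion.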